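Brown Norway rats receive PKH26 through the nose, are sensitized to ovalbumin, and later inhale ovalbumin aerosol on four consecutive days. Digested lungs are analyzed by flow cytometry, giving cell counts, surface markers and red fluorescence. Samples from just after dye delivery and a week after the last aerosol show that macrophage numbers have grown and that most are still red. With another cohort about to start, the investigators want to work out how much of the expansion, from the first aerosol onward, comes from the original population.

Most people would first confirm that only macrophages are red in the earliest and latest samples. To see why that falls short, consider how a red event arises.

A cell can take up the original dye or acquire it later, possibly by eating a labeled cell. Thus, above background:

Red events in a macrophage gate = labeled residents and their descendants + other cells in the gate that acquired dye.

Dendritic cells can contribute to the second term because they resemble interstitial macrophages and can become positive temporarily during allergen challenge. That term may be negligible at both ends of the experiment and in saline animals, yet matter in between. Monocytes and granulocytes can stay dark throughout, so they cannot stand in for dendritic cells.

The sampling follows from this. Collect three or four labeled, ovalbumin-exposed rats about a day after the first aerosol, and again around the last. Match them with labeled saline rats, and set positivity using an exposed rat given no dye.

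Next, identity must be independent of color. With the same rat-validated panel at every harvest, define dendritic cells, monocytes, eosinophils, neutrophils and both macrophage compartments before displaying PKH26. For each, record the positive count P and the fraction f = P/N, where N is the population total. Both are needed because a shrinking N can raise f without new uptake.

Finally, f needs a starting value. Nasal dye can label cells in the interstitial gate too, so measure each compartment early, check for alveolar contamination, and accept incomplete labeling. Growing N with unchanged f points to proliferation, testable with Ki67. Falling f points to recruitment or dilution.

Specificity is supported if non-macrophages match controls during challenge. Otherwise, recalculate with tighter dendritic cell exclusion and seek independent evidence of residency. This reasoning rests on limited mouse evidence, so measure uptake in rats on several days around their greatest macrophage turnover.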